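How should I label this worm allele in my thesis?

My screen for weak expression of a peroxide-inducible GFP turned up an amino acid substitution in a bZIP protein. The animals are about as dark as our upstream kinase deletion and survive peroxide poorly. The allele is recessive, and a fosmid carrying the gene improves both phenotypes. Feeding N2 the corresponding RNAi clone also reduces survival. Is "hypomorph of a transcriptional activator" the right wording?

For now, write "recessive missense allele" and list the phenotypes. Some factors repress until a signal turns them into activators. A version that cannot switch keeps repressing, yet can be recessive and rescuable, perhaps because normal protein outcompetes it. Removing the factor also prevents induction, so opposite defects both kill worms on peroxide.

1. Feed your RNAi clone to the mutant. This is the most informative quick experiment. Include N2, put both strains on empty vector too, and score GFP and survival separately. If GFP comes back, the mutant product was holding it down. Survival should improve only as far as that of a null. No change tells you little unless you have confirmed depletion.

2. Get nulls, ideally two independent ones. If RNAi restored GFP, one route is to mutagenize your strain, pick bright descendants and look for stop codons within the gene.

3. Calling your allele m, compare m/m, m/+, m/null, null/+ and null/null with N2. A hypomorph should be no worse than a null. If m/m and m/null are both worse than null/null, the protein does something harmful, however healthy m/+ looks.

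4. Measure several endogenous targets in nulls and N2, both untreated and after peroxide. Lost induction shows a positive role. Normal untreated levels leave repression possible, since resting kinase activity may already relieve it.

5. Cross a null into your kinase deletion. Recovery of basal expression means the factor represses when signaling is absent, which together with lost induction supports a switch. The double should resemble the factor's single null, and weaker suppression suggests other kinase outputs. Adding back the wild-type factor should lower expression again.

If your allele matches the null or is milder in every readout, and effective knockdown does not revert it, call it loss of function. The evidence behind this caution comes from one gene, so I cannot say how often it applies.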